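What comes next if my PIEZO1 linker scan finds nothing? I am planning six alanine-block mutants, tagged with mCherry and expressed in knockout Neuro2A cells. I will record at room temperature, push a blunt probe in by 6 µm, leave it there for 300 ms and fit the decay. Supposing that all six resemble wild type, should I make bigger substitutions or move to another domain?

Best answer: Look first at what stays constant during your step. It is depth, and in anything viscoelastic the force at constant depth drains away. That gives a signal two ways to end, through its own shut-off or through loss of the stimulus, and the second can conceal damage to the first.

Your Neuro2A cells will slacken under the tip, probably allowing channels to deactivate whether or not they can inactivate. You could abandon the linker with a strong mutant already in your freezer.

So keep the same six and change the assay. A wild-type poke time constant does not establish normal inactivation. Not every lab sees the same discrepancy, which is why you should check yours directly.

Run all six and wild type under cell-attached pressure clamp, ideally from the outset. Use a high-potassium bath, −60 mV and 500 ms suction steps, allowing about ten seconds for recovery. Compare peak-to-end ratios near saturation, usually −50 to −60 mmHg. Wild type gives around 5 and impaired mutants around 2. Then compare a −60 mmHg peak from rest with one immediately after 500 ms at −20 mmHg, since inactivated channels resist reopening. Move on only if both tests look normal.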